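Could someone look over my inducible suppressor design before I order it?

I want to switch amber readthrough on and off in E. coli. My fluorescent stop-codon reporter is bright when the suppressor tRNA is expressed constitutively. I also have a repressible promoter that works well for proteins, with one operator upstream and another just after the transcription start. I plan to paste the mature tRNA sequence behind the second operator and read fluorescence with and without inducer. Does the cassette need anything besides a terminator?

Best answer: Your second operator will be transcribed, so the tRNA will be made with foreign RNA on its 5′ end. RNase P removes natural leaders, but you cannot count on it to remove this one. The extension can abolish suppression, leaving the reporter near background even with inducer.

Leave both operators where repression needs them, and insert a self-cleaving hammerhead ribozyme after the second. It tolerates upstream RNA. The junction matters most: cleavage must fall immediately before the mature tRNA's first nucleotide, with no spacer or cloning scar. Make the ribozyme's 5′ arm complementary to the tRNA's first several bases, and put a processable 3′ trailer ahead of your terminator.

Order your original design and a catalytically dead ribozyme version too. Measure fluorescence per optical density for all three, induced and uninduced, beside your constitutive suppressor. Rescue by the active ribozyme alone shows that cleavage is required.

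These controls are worthwhile because the evidence covers just one promoter and tRNA. A native tRNA leader might also work, but that remains untested.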